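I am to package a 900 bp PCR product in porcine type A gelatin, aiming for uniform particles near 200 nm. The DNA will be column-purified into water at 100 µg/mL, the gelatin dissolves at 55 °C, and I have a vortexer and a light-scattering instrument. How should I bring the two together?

Leftover primers could compete for gelatin, but the column will remove them. I am less sure about going directly from dissolving a polymer to assembling something from it. Heat that frees chains also unfolds them, and unfolded chains may pack differently around a partner.

My gelatin will leave the bath without its helices, which melt above roughly 40 °C. With plasmids, mixing at 55 °C gives particles over twice as large as at 37 °C, and much less uniform, possibly for that reason. For a short linear fragment this is only a suspicion, but I could end up wrongly declaring the fragment too short to package.

So I'll dissolve hot, equilibrate both solutions at 37 °C, add DNA to an equal volume of gelatin, and vortex at maximum for one minute. Extra tubes mixed at 23 and 55 °C, all compared at 100:1 by weight, should show whether the plasmid preference holds. Then I'll screen ratios from 20:1 to 100:1, letting the gelatin cool first unless that check says otherwise.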